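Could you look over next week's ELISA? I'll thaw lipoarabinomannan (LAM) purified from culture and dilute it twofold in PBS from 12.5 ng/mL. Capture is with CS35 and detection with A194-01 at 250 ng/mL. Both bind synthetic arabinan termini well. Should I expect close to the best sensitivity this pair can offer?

You're predicting binding to a natural molecule from a bare model of its epitope. Natural sites can be covered, making the target seem sparse. HIV-1 capsids in nuclei, for example, stain faintly because a host protein coats them.

Many LAM termini carry succinate or other esters that probably obstruct your antibodies, so expect your curve to undersell the pair. After mild alkaline deacylation, it saturates at about 8- to 10-fold lower concentration.

Put one portion in 0.25 N NaOH, trying two hours at 37 °C first. Neutralize, desalt and match it by carbohydrate to a mock-treated portion, then extend its series four dilutions lower. Compare them in your sandwich, because base also removes the anchor's fatty acids, and direct coating would make the treatment look harmful.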